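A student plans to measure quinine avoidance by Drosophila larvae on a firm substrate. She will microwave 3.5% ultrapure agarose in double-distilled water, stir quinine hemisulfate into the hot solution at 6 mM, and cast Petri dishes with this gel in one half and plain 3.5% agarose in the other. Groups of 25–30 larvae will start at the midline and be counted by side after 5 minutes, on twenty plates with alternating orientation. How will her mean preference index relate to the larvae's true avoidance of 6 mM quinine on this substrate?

I'll start with how much quinine the gel can hold. Taking the hemisulfate at about 390 g per mole of quinine, 6 mM is 2.3 g/l, against a cold-water solubility of roughly 1.2 g/l. It will dissolve easily when hot, leaving the cooled gel about twofold supersaturated. Crystallisation could therefore lower the dissolved dose towards 3 mM. However, modest supersaturation in a still gel can persist for hours, and even that floor is strongly bitter. I see this mainly as a concern for stored or refrigerated plates.

Next I compare diffusion with crawling. With a diffusion coefficient of roughly 5 × 10⁻⁶ cm²/s, quinine spreads about 0.5 mm in five minutes and 2 mm in an hour. Agarose is mostly water and nearly uncharged, so it neither traps much quinine nor greatly changes that estimate. Each half is about 40 mm wide, so erasing the contrast would take days. Larvae crawl at roughly 0.5–1 mm/s, covering 15–30 cm during the test, enough to leave the blurred strip and sample both sides.

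Could the firmness itself distort the choice? It may alter how strongly larvae respond, but it is the same on both halves and is part of the condition she wants to measure.

I therefore expect her mean index to be a fair estimate of five-minute avoidance on this substrate, negative if calculated as quinine side minus plain side over the total. She should use plates soon after they cool and discard any showing needles or new cloudiness.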